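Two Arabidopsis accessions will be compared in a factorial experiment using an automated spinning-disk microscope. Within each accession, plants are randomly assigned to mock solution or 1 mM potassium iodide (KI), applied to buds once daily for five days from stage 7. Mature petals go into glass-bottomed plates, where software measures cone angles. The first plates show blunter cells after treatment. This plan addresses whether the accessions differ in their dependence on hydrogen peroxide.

Each accession and treatment will supply sibling petals for separate dihydroethidium (superoxide) and CM-H2DCFDA (peroxide) wells. Prolonged KI is expected to brighten the former while dimming the latter, so peroxide readings alone would misdescribe the treatment. Automatic exposure will be disabled, with dihydroethidium settings chosen on KI wells and CM-H2DCFDA settings on mock wells. After subtracting background, we will compute KI-to-mock ratios per dye. Because evidence across laboratories is inconsistent, each accession will be checked separately. Wherever superoxide rises, blunting cannot be read purely as dependence on peroxide.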